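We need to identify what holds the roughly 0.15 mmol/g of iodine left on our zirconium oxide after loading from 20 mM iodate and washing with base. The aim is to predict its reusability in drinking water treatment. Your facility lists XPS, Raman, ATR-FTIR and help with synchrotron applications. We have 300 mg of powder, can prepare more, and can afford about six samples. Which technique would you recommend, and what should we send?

I would use Raman, but first check that the residue forms in realistic water. Concentrated pure iodate leaves a base-resistant fraction, whereas more dilute feed containing sulfate usually gives lower uptake and strips almost completely. Sulfate may block the strongest sites, or concentrated iodate may promote tighter binding. The cause is unsettled and trace levels may behave differently, so don't treat 0.15 mmol/g as capacity lost in service.

Prepare more powder and run five cycles at your real iodate, sulfate and pH. Strip with 0.1 M NaOH, rinse, then restore uptake with 0.1 M HCl until effluent and inlet pH match. Measure uptake, recovery and iodine leaching after regeneration, reporting the first cycle separately because it may recover less. If any residue levels off, working capacity holds and little leaches, the sorbent can be reusable. No spectrum will predict that by itself.

Your present residue is about 1.9% iodine by weight, which Raman should detect, and iodate stretches at roughly 700 to 850 cm⁻¹ lie above the main zirconia bands. The likeliest explanation is strongly bound surface iodate, followed by iodate trapped in pores or a zirconium iodate phase formed at this high concentration.

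Send about 30 mg each of six samples: oxide taken through the same treatment without iodate, loaded oxide before the base wash, loaded oxide after it, a portion washed much longer in fresh base, oxide loaded from dilute iodate with sulfate to a similar iodine content and not stripped, and a zirconium iodate reference. If you cannot obtain that reference, use your iodate salt. Rinse the oxides briefly with water, dry at room temperature, and include the pH and iodine content of each.

Ask for low laser power, several spots and a repeat scan to check for damage. Broad, shifted bands would support surface binding, while sharp bands matching the reference would indicate a separate phase. An amorphous precipitate can resemble a surface complex, so the assignment may remain tentative. If longer washing removes much of the iodine, slow release is the likelier problem.

If the bands are missing or ambiguous, apply for iodine K-edge XANES and EXAFS, keeping the remaining powder for that. XANES distinguishes iodate from iodide, and EXAFS may show zirconium neighbours, though it can miss them. ATR-FTIR is the alternative if fluorescence swamps Raman, although the oxide absorbs near the iodate bands. I would skip XPS because it can reduce iodate during measurement and says little about binding.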